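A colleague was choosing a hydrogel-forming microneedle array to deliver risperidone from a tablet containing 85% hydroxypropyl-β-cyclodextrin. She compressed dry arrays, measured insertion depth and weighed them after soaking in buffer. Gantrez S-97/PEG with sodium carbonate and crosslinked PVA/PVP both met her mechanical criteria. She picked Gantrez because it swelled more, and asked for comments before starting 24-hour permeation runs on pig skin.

The tablet is mostly cyclodextrin, and none of her tests exposed the gel to it. Under such a reservoir, this Gantrez formulation can leave its tips in the skin by 24 hours, however strong it is when dry. Greater swelling does not guarantee better delivery either.

She should favour PVA/PVP crosslinked with citric acid, which tolerates these tablets better. The evidence is limited and qualitative, so she should check both materials:

1. Leave each in skin for 24 hours under the real tablet, alongside controls with glucose replacing cyclodextrin.
2. Inspect the arrays and skin under magnification before wiping. Compare anything in the pores with shortened needles before calling it drug.
3. For each replicate, calculate percentage tip loss as 100 × needles missing tips / needles originally present.

Loss only with cyclodextrin calls for a different hydrogel, while loss in the controls too points to curing, swelling or handling. She should keep the cyclodextrin, which solubilises the drug, and compare permeation only among pairings that come out whole.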